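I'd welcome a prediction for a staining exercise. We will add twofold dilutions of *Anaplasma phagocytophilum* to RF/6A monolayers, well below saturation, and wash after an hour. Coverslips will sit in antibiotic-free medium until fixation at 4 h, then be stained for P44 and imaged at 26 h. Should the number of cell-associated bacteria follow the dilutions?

Yes, it should roughly halve at each step. At first glance this resembles an assay read so late that its signal has drained away. That requires a living system with time to reach the stage at which it sheds what you're counting. In untreated RF/6A cultures, vacuoles reach that stage at about 18 h, and by 26 h their numbers are around fourfold too low despite secondary infections.

Your cultures stop at 4 h, when there are no mature vacuoles to empty, and fixed cells can't develop any while waiting for the microscope. Keep the medium and schedule as they are, count P44-positive bacteria per cell, and plot the result against dose.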